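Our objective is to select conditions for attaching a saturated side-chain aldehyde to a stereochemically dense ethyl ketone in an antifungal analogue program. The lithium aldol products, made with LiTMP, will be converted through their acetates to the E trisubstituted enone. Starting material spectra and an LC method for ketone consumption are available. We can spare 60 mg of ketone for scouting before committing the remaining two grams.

The deciding endpoint will be the crude E/Z ratio after elimination. Ranking conditions by ketone consumption would miss the main risk, which is that enolization temperature can determine alkene geometry two steps later. DBU cannot be assumed to turn every adduct into E.

Three portions will each receive 2 equivalents of LiTMP in THF at −78 °C. After 30 minutes, they will spend 20 minutes at an internal temperature of −50, −40 or −20 °C. All will then react with aldehyde at −78 °C and undergo identical acetylation and DBU treatment. Within each portion, all aldol diastereomers will be pooled so that purification does not bias the comparison.

We will calculate percent E as 100 × E/(E + Z) from the β-vinyl integrals. The E signal is expected near δ 6.6, and its assignment requires an NOE between the α-methyl and γ-protons.

We predict excellent selectivity at −50 °C and roughly 75% E at −20 °C. These expectations rest on few substrates, and we make no prediction for −40 °C. Scale-up will use −50 °C if conversion and geometry are both satisfactory.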